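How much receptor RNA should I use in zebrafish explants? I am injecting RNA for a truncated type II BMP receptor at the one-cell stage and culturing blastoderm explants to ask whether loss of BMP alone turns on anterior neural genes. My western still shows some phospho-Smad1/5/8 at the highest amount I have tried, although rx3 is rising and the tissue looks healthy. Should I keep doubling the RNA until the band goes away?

Measure phospho-Smad2 before going higher. In Xenopus caps, this kind of receptor can strongly suppress Activin/Nodal signaling while considerable BMP activity remains, and inhibiting both encourages retinal fate. Chasing a blank lane could therefore undermine your claim about BMP alone. The frog evidence is thin and not consistent between groups, so test whether it applies to fish.

Run a twofold dilution series downward from your current amount, plus a zero, ideally in three clutches. Harvest with phosphatase inhibitors at a stage when control phospho-Smad2 is clearly detectable. Probe both phospho-Smads, their totals and a loading control. Normalize each phospho-band to loading, divide by its sibling control, and confirm that totals are steady.

Take the best BMP suppression that leaves phospho-Smad2 inside the control range, even if your band persists. You may find no such amount. Then try another inhibitor with the same checks, or call it dual inhibition.

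Finally, compare untreated, receptor, SB431542 and combined conditions for eye-field expression and retina formation. Don't assume the combination helps, since it can repress eye-field genes in adherent human embryonic stem cells.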